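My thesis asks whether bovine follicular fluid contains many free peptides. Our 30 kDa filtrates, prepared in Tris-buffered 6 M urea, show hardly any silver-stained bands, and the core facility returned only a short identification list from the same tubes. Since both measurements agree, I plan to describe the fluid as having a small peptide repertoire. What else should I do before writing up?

Both measurements depend on one extraction, so their agreement cannot exclude poor recovery. With wound fluid, using only urea depresses band numbers and identifications together. Whether this extends to follicular fluid needs a direct check.

Return to unfiltered material and repeat your preparation beside two versions containing either 0.05% RapiGest or 0.1% trifluoroacetic acid, added 30 minutes ahead of filtration. Compare the lanes and count unique peptides, since protein totals may barely move. If an additive improves the yield, reprocess your samples with it before describing the repertoire.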